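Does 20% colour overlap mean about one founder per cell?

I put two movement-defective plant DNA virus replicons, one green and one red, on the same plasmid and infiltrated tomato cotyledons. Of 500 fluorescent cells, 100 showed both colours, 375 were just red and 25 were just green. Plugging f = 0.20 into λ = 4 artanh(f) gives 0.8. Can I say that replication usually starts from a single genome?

Best answer: No. Your formula requires equal founding by both colours, which a common plasmid does not ensure, and 375 versus 25 is far from equal. A rare colour produces little overlap even when cells have several founders.

Solve for number and share together using all three counts. Green's Poisson mean is ln(1 + doubles/red-only) = 0.24, and red's is ln(1 + doubles/green-only) = 1.61. They sum to about 1.85 founders per cell, over twice your figure, with green supplying 13%. Repeat this per seedling, then resample seedlings to get an interval.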